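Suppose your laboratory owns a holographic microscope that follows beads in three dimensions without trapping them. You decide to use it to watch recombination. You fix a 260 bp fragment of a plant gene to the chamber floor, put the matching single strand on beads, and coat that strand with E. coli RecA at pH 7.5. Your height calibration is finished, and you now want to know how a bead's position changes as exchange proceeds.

Now, what does the filament find when it lands? It finds a short, anchored helix paired right to its ends, and at this pH it will almost always leave again. Better tracking cannot change that.

So give it somewhere to start. Anchor the full 260-nucleotide complement of your invader by its 5′ end, and cover only the central 190 nucleotides with the outgoing strand. You now have 35 free bases on either side. Purify that hybrid on a gel, or uncovered strands may catch beads and fool you.

Between one and two encounters in ten should now give a tether that survives washing, against around one in a hundred without RecA. Check both yourselves, because the evidence is slim and the tail length has not been optimized. Call a tether a product only if it moves like a full-duplex standard.

There is a price. The reaction may now begin by annealing. If you care about how RecA enters closed duplex, stay blunt, work at pH 6.5, and accept about one success in twenty.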